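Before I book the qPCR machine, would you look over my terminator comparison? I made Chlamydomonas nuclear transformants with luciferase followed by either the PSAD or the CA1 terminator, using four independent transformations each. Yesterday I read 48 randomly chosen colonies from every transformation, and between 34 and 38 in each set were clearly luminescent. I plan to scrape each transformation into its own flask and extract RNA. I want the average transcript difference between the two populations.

Go ahead with the scraped pools. They become misleading when expressers are scarce, which is common in Chlamydomonas, where the fraction runs from less than 5% to about 80%. RT-qPCR background can then obscure a difference that luciferase picks up, and the remedy is to screen equally and take RNA from each construct's brightest few clones. Your random samples show that 70% to 80% express in every transformation, so you have no need to enrich.

Grow the eight pools under matching conditions, harvest equal cell numbers and treat the RNA with DNase. Subtract reference Cq from transgene Cq for each pool. Taking PSAD as the control, subtract its mean ΔCq from the CA1 mean to obtain ΔΔCq, then report 2^(−ΔΔCq). Estimate uncertainty from the four transformations per construct, and give the expressing fractions as a separate result.

Experience with pooling varies between groups, and the warning itself is thinly supported. Check your own run by including parental and no-reverse-transcriptase controls and seeing whether transcript levels follow luciferase in the same flasks.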